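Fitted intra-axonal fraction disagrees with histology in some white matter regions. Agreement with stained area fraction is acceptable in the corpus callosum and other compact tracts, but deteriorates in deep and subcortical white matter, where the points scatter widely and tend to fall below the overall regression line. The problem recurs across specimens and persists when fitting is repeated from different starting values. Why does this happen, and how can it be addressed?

The likeliest cause is crossing and fanning fibres, which are common in these regions and affect both measurements. Reproducibility across specimens and starting values argues against an optimisation problem.

1. The model may mishandle orientation. Assuming one bundle can misassign signal from crossing axons, often lowering the fitted fraction. Refit with a spherical mean method, which removes orientation effects and needs at least two shells.

2. Stained area depends on cutting angle. Fibres running within the section project differently from those cut across, especially in thick sections. Use thinner sections, ideally 1 µm resin sections with point counting on a subset.

3. The quantities differ. MRI estimates a T2-weighted signal fraction that largely excludes myelin, whereas stained fraction refers to all tissue. Use an axonal stain and divide its fraction by one minus the myelin fraction.

4. Fixed diffusivities or partial volume may bias these regions. Vary the assumed diffusivities and erode masks by a voxel near grey matter.

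To separate these, first plot the residuals against histological dispersion, myelin fraction and distance from grey matter. Then regress on all three together, because dispersed regions often have less myelin and one trend can pass for the other. An adjusted dispersion trend that disappears after spherical mean fitting implicates the model, while one that persists suggests sectioning geometry.

If disagreement remains, check a few compact and crossing regions by electron microscopy, or report the two groups separately and restrict the validation claim to coherent tracts.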